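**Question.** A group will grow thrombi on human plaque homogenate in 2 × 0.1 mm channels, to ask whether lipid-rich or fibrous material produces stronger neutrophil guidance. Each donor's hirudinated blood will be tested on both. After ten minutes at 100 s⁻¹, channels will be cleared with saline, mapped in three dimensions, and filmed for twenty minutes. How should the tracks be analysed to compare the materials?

**Model answer.** Variation between donors is the familiar difficulty, but testing each donor on both materials allows a paired comparison.

Less conspicuous is the assumption that a target, once built, goes on attracting. If attraction is a by-product of construction, it declines when building stops. Two targets of very different strength may then look alike, and no statistical method can recover the difference.

Saline ends construction here by removing the platelets, whose recruitment probably maintains the guiding signal. The group could obtain excellent maps and wrongly report that neither material supports guidance.

On purified collagen, neutrophils move upstream while blood flows and thrombi grow, whereas washout slows them and removes their orientation. Plaque may behave differently, but the resemblance justifies changing the acquisition before choosing a test. Prelabelled whole blood should flow at 100 s⁻¹ throughout, requiring 20 µL/min and 0.6 mL plus dead volume. A fibrillar collagen channel provides a positive control, and separate saline-cleared plaque channels should show whether washout matters on these surfaces.

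For the analysis, the group should exclude rolling cells, then measure each step's angle to the flow and its distance from the nearest thrombus edge at that time. Distances should be set against equally many random tracks, matched in length and speed. The materials can then be compared within donors, using the recordings made in flowing blood.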